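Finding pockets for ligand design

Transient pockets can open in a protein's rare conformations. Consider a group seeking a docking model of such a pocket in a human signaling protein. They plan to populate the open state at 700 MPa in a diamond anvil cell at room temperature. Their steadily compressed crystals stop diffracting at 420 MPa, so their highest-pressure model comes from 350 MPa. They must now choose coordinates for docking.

Docking into the last structure obtained is customary, but that model probably precedes the transition they want. Diffraction may have vanished because rapid compression mixed conformers within the lattice. The group should first rest a fresh crystal for 12–16 hours near 280 MPa, about two-thirds of the failure pressure, and only then proceed to 700 MPa. Slow ramps and waiting at the target are unproven substitutes. Because the hold itself has little testing across proteins, they should confirm good diffraction and a break in cell volume against pressure before docking into the new model.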